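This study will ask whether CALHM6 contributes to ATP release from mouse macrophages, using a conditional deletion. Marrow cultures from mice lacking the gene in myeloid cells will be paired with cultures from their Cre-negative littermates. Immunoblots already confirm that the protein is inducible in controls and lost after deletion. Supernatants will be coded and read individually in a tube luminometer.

The primary endpoint will be ATP accumulated over three hours at 37°C in ordinary calcium-containing medium. Cultures will receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, with no subsequent medium change. ARL 67156 slows ATP degradation, so unstimulated cultures will also receive it. We will calculate stimulated minus unstimulated ATP for each genotype, then subtract the deletion group's increase from the controls' increase.

Brief calcium removal will not be used. Although effective for CALHM1, it yields no detectable release through even abundant CALHM6, which probably remains intracellular until recruited to the surface.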